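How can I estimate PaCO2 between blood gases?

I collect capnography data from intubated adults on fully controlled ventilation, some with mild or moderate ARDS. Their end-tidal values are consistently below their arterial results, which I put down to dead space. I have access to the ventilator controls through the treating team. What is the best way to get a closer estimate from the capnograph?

Hold at end-inspiration for 10 seconds, then read PCO2 at the end of the first exhalation. Make that exhalation last 4 seconds by presetting 10 breaths per minute and I:E 1:2, and restore the settings afterwards. Patients must be stable, passive and able to tolerate pausing.

Fixed dead space would keep diluting that breath, yet the average gap disappears, probably through mixing and fuller emptying. Expect 1–2 mm Hg above PaCO2, with an SD around 3. Evidence is limited and doesn't cover severe ARDS, so check against blood drawn just beforehand.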